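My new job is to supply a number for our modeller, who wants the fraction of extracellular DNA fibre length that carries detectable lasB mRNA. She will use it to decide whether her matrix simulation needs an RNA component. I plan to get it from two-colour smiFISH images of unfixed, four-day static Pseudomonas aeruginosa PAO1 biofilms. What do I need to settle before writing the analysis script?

Each positive stretch in my images will come from probes binding there, and in biofilms like ours, lasB probes label fibres only after partial DNA digestion. With untouched samples, I would hand her a zero, and she would drop RNA from the model because of my preparation.

So the bench work comes first. I need 0.05–0.1 mg/mL DNase I at 37°C for 30 minutes, followed by a rinse, before hybridisation. That lifts intensity by up to roughly fivefold and leaves visible fibres to trace. I'll calculate her fraction from digested samples and describe it that way.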